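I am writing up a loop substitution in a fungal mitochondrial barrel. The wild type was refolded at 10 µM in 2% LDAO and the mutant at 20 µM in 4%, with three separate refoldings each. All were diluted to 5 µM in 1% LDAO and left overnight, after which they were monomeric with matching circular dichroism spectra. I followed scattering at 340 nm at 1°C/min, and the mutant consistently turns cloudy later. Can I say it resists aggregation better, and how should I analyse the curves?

Yes, provided the shift exceeds the uncertainty between refoldings. Samples that share a detergent-to-protein ratio can mislead when they are heated at different absolute concentrations, since the richer mixture may gain net protection from its detergent. Yours all entered the instrument at 5 µM and 1% LDAO, in comparable folded states. The stock concentrations give you no reason to add a concentration series or a correction.

Remove the 1% LDAO background from each trace and fit a sigmoid, A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where Tm marks the halfway temperature and w describes the breadth. Inspect the residuals and make sure both plateaus are covered.

Treat each refolding as one replicate. Subtract the mean wild-type Tm from the mean mutant Tm and give a 95% confidence interval using Welch's method. If it lies above zero, state that the substitution raises the apparent aggregation midpoint at your stated concentrations and ramp. Keep the claim about aggregation, because an irreversible scan cannot supply a folding free energy.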